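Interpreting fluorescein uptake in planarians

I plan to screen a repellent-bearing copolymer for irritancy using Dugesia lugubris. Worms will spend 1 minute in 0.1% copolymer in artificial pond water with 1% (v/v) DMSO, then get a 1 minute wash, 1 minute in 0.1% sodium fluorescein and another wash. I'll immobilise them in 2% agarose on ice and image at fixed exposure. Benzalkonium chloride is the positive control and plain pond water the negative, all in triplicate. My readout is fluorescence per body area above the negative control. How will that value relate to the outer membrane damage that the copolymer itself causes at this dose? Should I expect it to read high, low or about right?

Your treated worms meet DMSO as well as copolymer, while the negative controls meet neither, so any solvent-induced uptake will be credited to the polymer. To matter, 1% DMSO would have to loosen the epidermis within a minute and leave it leaky after washing. Marked permeabilisation generally needs around ten times that concentration or much longer contact, so I would expect only a small contribution. A 1% DMSO group is a cheap way to confirm this and would be the better baseline for a borderline signal.

Retained polymer could also alter the signal by trapping dye or, if acidic, changing fluorescein's entry and brightness. That would require a substantial film to survive a brief 0.1% exposure and the washes, which seems unlikely. Autofluorescence and ordinary dye carry-over should largely subtract out with the negative control.

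I would expect your value to read about right as a relative measure of acute barrier damage, with at most a slight upward bias from the solvent. A clear rise towards the benzalkonium chloride value would indicate damage by the copolymer, while a value near zero would mean little or none at this dose and exposure time.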